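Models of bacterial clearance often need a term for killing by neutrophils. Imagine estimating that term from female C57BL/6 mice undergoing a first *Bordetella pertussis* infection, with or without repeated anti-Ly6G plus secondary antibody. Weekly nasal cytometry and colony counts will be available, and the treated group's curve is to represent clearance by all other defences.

Count Siglec-F+ and Siglec-F− neutrophils separately before fitting anything. Treatment reduces the nasal Siglec-F− population less consistently, which totals can obscure, so any killing by survivors would be credited to other defences. The cause is unsettled and results vary across laboratories, so verify the pattern locally. Stain Ly6G intracellularly to bypass surface masking, and compute each subset's depletion as 100 × (1 − treated mean / time-matched control mean). Use the treated curve as a depleted baseline only if both confidence intervals always exceed thresholds fixed in advance.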